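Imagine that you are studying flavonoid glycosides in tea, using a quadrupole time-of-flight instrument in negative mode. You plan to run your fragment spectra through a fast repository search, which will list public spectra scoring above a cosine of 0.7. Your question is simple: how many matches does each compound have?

A hit from a fast search doesn't necessarily meet the same cutoff on raw spectra. For acyl amide lipids searched in FASST with positive-mode Orbitrap data, most don't. Whether your tea compounds lose as much isn't established, so draw a random subset of hits and compute their raw cosines with your search settings. If nearly all pass, your overall total stands, although thinly sampled compounds remain unchecked. Otherwise, filter every hit on its raw cosine, give both counts and see whether your conclusions move. Run that subset before you count anything.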